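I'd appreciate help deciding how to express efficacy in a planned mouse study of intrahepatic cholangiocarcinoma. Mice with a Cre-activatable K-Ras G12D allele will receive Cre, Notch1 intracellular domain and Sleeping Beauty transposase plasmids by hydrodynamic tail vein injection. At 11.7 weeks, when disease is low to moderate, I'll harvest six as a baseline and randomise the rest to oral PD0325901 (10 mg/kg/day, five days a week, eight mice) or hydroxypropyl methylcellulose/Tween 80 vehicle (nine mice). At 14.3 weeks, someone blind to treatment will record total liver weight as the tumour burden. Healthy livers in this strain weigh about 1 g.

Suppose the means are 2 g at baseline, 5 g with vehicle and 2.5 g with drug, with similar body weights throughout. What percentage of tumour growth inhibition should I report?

The balance responds to everything in the liver, including normal parenchyma, tumour cells, stroma, blood and cyst fluid. Comparing final weights directly gives 50% inhibition, but counts normal liver and pre-existing tumour as growth. Subtracting the healthy 1 g gives 62.5%, which describes the reduction in final excess mass. Subtracting the 2 g baseline isolates growth during treatment and removes the normal liver contribution, provided that it stays similar.

Could something else mimic the effect? An inactive drug would leave livers near 5 g, so the difference to explain is 2.5 g. That exceeds the weight of an entire healthy liver, and similar body weights argue against wasting. Even a 20% loss of normal parenchyma would shift the estimate by only about seven percentage points.

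Stroma and fluid could also contribute, since these tumours can be cystic. They are part of the lesions, however, and fluid loss would have to explain much of that 2.5 g to overturn the reading. Nothing given suggests such a selective effect. Routine histology can check lesion composition, while weight remains a reasonable measure of burden.

Vehicle livers gained 3 g and treated livers gained 0.5 g, so the figure to report is 100 × (1 − 0.5/3), or about 83% tumour growth inhibition. It should be described as baseline-corrected and based on total liver weight, with the formula and all three means shown. This represents strongly slowed growth, with no evidence of regression.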